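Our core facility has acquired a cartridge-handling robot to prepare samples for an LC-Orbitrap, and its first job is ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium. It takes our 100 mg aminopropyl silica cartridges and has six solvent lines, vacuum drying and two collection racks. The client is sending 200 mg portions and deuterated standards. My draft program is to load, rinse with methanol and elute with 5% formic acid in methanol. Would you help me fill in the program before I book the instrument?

Replace the single elution with two collections and a weak acid wash between them. Your 5% acid would release meconium impurities along with EtG, and methanolic ammonia also gives a dirty extract. High mass resolution cannot restore signal lost to suppression in the source.

Fill five lines with methanol, 1% aqueous formic acid, 5:95 ammonium hydroxide (25% stock)/acetonitrile, 1% formic acid in methanol, and 3% formic acid in methanol. Mix them by volume on the day and cap the reservoirs, because both additives evaporate.

1. Off the deck, homogenize each portion with its internal standards in 0.5 mL methanol. Add 1 mL acetonitrile and centrifuge.
2. Condition with 1 mL methanol followed by 1 mL aqueous acid.
3. Load the supernatant, rinse to waste with 1 mL methanol, and dry for 3 minutes.
4. Deliver 1 mL of the ammonia mixture, collecting EtS in rack one. Acetonitrile is essential here because it leaves EtG and the interferences on the bed.
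5. Run 1 mL of 1% methanolic acid and then 1 mL methanol to waste, and dry for 3 minutes. This clears interferences without stripping EtG. That behavior is established only after the ammonia step, so do not reorder the program.
6. Deliver 1 mL of 3% methanolic acid, collecting EtG in rack two.
7. Take both racks to dryness under nitrogen at 50 °C. Pooling the liquids would create ammonium formate, which lowers the response.
8. Dissolve each specimen's two residues in a single 100 µL portion of 0.1% aqueous formic acid.

These conditions have had little testing across laboratories. For commissioning, have the robot save every fraction from spiked meconium, including the waste. If step 5 carries EtG away, lower its acid strength or volume. Use matrix-matched calibrators, as suppression or enhancement can still exceed a fifth of the signal.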